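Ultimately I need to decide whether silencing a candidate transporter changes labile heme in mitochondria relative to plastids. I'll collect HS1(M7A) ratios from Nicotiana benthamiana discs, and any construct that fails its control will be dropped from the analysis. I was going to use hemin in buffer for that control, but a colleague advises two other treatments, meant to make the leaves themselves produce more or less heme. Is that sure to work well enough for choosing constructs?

Yes, provided your assay is sound. The precursor 5-aminolevulinic acid (ALA) raises labile heme in both organelles, and the synthesis inhibitor gabaculine lowers it. That is established against buffer, rather than through a matched comparison with hemin.

Your original rule could eliminate working constructs. Without surfactant, 0.5 mM hemin fails to shift HS1(M7A) detectably in these discs, even in the cytosol. The reason is unknown, so a flat signal is no evidence about organelle transport either.

For each construct, use 1 mM ALA in 20 mM Tris, pH 7.4, kept dark, and separately 250 µM gabaculine in PBS. After 24 hours, expect EGFP/mKATE2 to be below its buffer control with ALA and above it with gabaculine.

Other groups' hemin results are mixed, so run a side test with the cytosolic sensor. Leave same-age discs in 0.5 mM hemin, 1 mM ALA or their vehicles for a dark day, and briefly dip extras in hemin to capture surface absorption. Wash and image the interiors. Hemin counts only if it repeatedly reads below vehicle and dip. Troubleshoot if nothing responds, and take the constructs that respond to ALA and gabaculine into your silencing comparison.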